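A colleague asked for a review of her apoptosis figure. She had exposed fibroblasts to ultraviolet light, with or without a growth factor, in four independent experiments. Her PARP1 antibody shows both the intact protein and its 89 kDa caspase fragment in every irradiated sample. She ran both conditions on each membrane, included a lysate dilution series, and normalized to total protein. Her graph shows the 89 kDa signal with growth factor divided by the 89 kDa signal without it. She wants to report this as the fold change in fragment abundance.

Her analysis is appropriate. Cleavage blots become difficult when one molecular form is weighed against another, as in a percentage cleaved, or when an invisible product is declared absent. An antibody may give different signals per molecule for a parent and its fragments even though each retains the epitope. Such claims call for comparison with an antibody-independent measurement, such as a stained reference digest.

This graph, however, compares the 89 kDa fragment with itself. If its signal is I = r × n, where n is the amount and r is the response per molecule, the same r appears above and below the line and cancels. She needs no reference digest, and the review can follow the ordinary steps.

1. Check against the dilution series that the fragment and total protein signals fall within their linear ranges. Saturation would compress a real difference.

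2. Measure the fragment with consistent band boundaries, and subtract local background in the same way for every lane.

3. Divide each value by its lane's total protein signal to allow for differences in loading.

4. Within each membrane, divide the normalized value with growth factor by the normalized value without it. This keeps differences in exposure between membranes out of the comparison.

5. Take the logarithms of the four ratios, calculate their mean and its 95% confidence interval using the t distribution, and convert back to a fold change. Repeated lanes of one lysate do not count as additional experiments.

6. Plot all four ratios beside a representative blot, and label the axis as relative abundance of the 89 kDa fragment.

Provided the routine checks pass, the figure can go forward with the interpretation she proposed.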